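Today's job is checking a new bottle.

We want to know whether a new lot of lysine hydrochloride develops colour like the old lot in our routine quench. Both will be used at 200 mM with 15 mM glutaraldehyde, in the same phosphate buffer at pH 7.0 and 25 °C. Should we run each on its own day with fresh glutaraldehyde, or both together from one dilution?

I notice the heavy excess. Past an optimum, extra input can hinder the very process that it should drive. Here 200 mM colours more slowly than 50 or even 20 mM, probably because it carries so much salt. If I were choosing a dose, I'd need a concentration series and a salt control.

But to distort this comparison, the dose or added salt would have to differ between the arms, and both are identical. Any slowing belongs to the routine that I'm asked to reproduce.

I'll keep 200 mM and run the lots together, which removes day-to-day variation. Three cuvettes each, read at 437 nm every five minutes for half an hour, will do.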